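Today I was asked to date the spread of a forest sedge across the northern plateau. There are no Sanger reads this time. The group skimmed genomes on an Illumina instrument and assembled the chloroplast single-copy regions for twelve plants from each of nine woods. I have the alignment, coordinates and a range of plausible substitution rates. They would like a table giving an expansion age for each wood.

These plastid regions should behave as one nonrecombining locus, so the mitochondrial reasoning carries over. More bases sharpen the peaks of pairwise differences, but I still have just one genealogy. If two expansions left two nonzero peaks, a single spatial expansion fit could pass while τ follows whichever dominates locally. My table would present chance as geography.

I will therefore mark which peak each wood's fitted curve follows and which it misses. Then I will pool woods with no major barrier between them, confirming that pooled peaks also occur within woods. I can keep τ and its bootstrap interval if one peak is consistent and fits.

Should two recur, I need 1,000 spatial coalescent replicates each of one and two expansions, sampled like ours, to compare means, 95% envelopes and individual runs with our data. The table would then list supported events, aged as mode × generation time/(2 × per-base, per-generation rate × aligned length).

Support for this comes from one mitochondrial locus in one species. I will map haplotype groups for contact zones and request nuclear data.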